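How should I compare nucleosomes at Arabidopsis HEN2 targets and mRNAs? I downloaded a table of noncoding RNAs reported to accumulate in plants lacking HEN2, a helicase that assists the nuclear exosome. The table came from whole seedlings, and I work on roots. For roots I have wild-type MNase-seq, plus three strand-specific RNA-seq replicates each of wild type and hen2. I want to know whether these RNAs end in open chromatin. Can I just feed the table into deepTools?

You can, once you have split it according to whether each RNA accumulates in your hen2 roots. That response defines the class, and a seedling table cannot guarantee it. If some entries are ordinary transcripts with open ends, they can put a dip in the pooled curve even when real targets have none.

Start by normalising the RNA tracks to ten million mapped reads and averaging within each genotype, keeping the strands apart. Make a per-base track of (hen2 + 1)/(wild type + 1). Count an entry as confirmed when it shows a sustained rise of roughly twofold or more.

Ideally, also segment that track with a hidden Markov model set to prefer long stretches. Remove rRNAs, snRNAs, snoRNAs and genotype artefacts, such as transcription driven by a T-DNA insertion. Merge pieces on the same strand within 450 bp, or choose the distance by RT-PCR. Reject anything under 100 nucleotides or in the lowest third of nonzero hen2 coverage. A call matches a table entry if they share at least 25% of the length of either. These settings come from yeast, so treat them as starting values.

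Next, plot fold change against coverage for both groups. Plenty of reads without accumulation counts against membership, although another nuclease could still be degrading that RNA. With few reads, you cannot decide.

Then give deepTools five files containing the full table, confirmed entries, unconfirmed entries, mRNAs and stable noncoding RNAs. Use reference-point mode with 250 bp on each side, once for starts and once for ends, so that nothing is rescaled.

Answer your question from the confirmed entries. A dip carried chiefly by unconfirmed entries should not be credited to HEN2 targets. One that survives still needs checking against nearby genes and MNase sequence preference.

Finally, vary the fold cutoff, check the coordinates against independent end mapping, and try another accession if available. A flat result supports only "no well-defined 3′ depleted region", because variable ends can hide depletion.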